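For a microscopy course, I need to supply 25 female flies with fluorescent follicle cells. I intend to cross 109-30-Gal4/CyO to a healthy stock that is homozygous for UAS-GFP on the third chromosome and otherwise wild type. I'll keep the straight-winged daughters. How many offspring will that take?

What matters most is checking what the partner contributes opposite the driver. Since 109-30-Gal4 is inserted in *sickie*, I recall its briefly reported failure to complement lethal sick^NP0608, which leaves few or no adults with both. A mutant partner would call for a small test cross.

My reporter stock supplies a wild-type second chromosome, with intact *sickie* and no recessive lethal, so Mendelian yields apply. Half the offspring will be straight-winged, and half of those female. I'll go ahead, using 100 adults as my baseline.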